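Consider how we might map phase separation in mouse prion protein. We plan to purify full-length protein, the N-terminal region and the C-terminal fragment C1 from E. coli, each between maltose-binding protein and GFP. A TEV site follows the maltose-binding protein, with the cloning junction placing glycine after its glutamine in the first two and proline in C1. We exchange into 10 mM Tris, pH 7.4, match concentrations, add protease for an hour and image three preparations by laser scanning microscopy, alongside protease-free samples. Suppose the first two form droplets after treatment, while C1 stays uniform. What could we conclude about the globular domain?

We could conclude nothing yet about whether the globular domain can phase-separate, because the C1 construct would almost certainly still carry its maltose-binding protein.

The reason lies in the cloning junction. TEV protease recognises ENLYFQ and cuts after the glutamine. It works best when the next residue is glycine or serine and tolerates many others, but proline in that position essentially abolishes cleavage. Within the hour, we would expect the full-length and N-terminal constructs to lose their tags while C1 remains intact. More enzyme or a longer incubation would not realistically close that gap.

This matters because maltose-binding protein is a large solubilising partner, included to hold the proteins in solution until we remove it. If the first two constructs form droplets only after treatment, our own experiment shows that the tag suppresses condensation. Treated C1 is then effectively another protease-free sample, and it would be expected to stay uniform whatever the fragment could do alone. Matching concentrations and imaging three preparations would only reproduce the same bias. Nor would the microscope alert us, since GFP fluoresces whether or not the tag has been removed.

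We could still say that the N-terminal region, fused to GFP, is sufficient to form droplets under these conditions, so the globular domain is not required. We could not say that the N-terminal region is necessary, or that C1 lacks the ability.

To test that, we should replace the junction proline with glycine and run all three digests on SDS-PAGE, looking for loss of the fusion band and the appearance of free maltose-binding protein at roughly 42 kDa. If fully cleaved C1 then stays uniform at the same concentration, we can conclude that it does not phase-separate under these conditions.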